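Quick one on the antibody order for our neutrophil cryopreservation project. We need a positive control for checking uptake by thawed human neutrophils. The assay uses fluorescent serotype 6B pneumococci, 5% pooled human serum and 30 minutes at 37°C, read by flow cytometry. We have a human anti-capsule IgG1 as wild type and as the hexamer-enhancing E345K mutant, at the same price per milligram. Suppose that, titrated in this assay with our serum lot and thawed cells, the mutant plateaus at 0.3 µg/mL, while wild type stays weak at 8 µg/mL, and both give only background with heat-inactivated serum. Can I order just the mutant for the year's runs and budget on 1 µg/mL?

The antibody first binds capsule, where E345K encourages neighbouring Fc regions to assemble into hexamers that recruit C1q. Serum then deposits C3 fragments on the bacteria, and neutrophils take them up through complement receptors. A large advantage over wild type fits this sequence, as does the loss of signal after heat inactivation. The control therefore reports complement-dependent uptake. That would limit a study of Fc receptor function, but it suits a general check that thawed cells can take up opsonised bacteria.

The mutant could in principle be lost before reaching its target, by clustering in solution and consuming complement. However, E345K acts mainly after surface binding, and the plateau was obtained in the actual 5% serum, so any such loss is already accounted for. The same holds for competing antibodies in the pool and for receptors shed during thawing. Nothing is being extrapolated from fresh cells or another serum.

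At the cytometer, attached bacteria can be counted alongside internalised ones, and dead cells can drop out of the gate. Both are properties of the readout that buying wild type would not change. Nor would wild type provide a useful second positive control, since it stays weak at eight times the proposed concentration and also fails without active complement.

The remaining issue is dose. At 1 µg/mL, the mutant is a little over three times the concentration needed for the plateau, which allows for ordinary pipetting error and modest potency loss. Saturating opsonisation is desirable here, because a poor result then points towards the cells. Consumption is only 1 mg per litre of assay mixture.

Yes, order only the E345K mutant and budget on 1 µg/mL. The titration was done under the conditions of use and supports this choice with high confidence.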